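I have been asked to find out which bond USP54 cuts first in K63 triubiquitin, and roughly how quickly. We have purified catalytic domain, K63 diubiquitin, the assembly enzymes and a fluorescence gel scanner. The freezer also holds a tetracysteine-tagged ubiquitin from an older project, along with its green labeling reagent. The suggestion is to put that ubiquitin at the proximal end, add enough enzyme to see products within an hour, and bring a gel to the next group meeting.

The reagent for that tag is FlAsH, which impairs USP54. My rate would read low, and adding enzyme until the gel looked good would conceal the problem. I have no established correction factor. The arsenical might attack the catalytic cysteine or zinc sites, but that is unproven, and desalting may fail because bound dye could be responsible. I will build TAMRA chains instead.

First I need an acceptor ubiquitin with its last glycine replaced by a short tail carrying one cysteine, which confines it to the proximal position. I will incubate 180 µM K63 diubiquitin with a tenfold excess of acceptor, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. Once the diubiquitin is used up, I will isolate the trimer by cation exchange.

Labeling takes 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP, for one hour at room temperature. I will quench with 5 mM DTT, dialyze, and finish with size exclusion.

The enzyme concentration must come from unlabeled chains. Before adjusting it further, I will digest labeled and unlabeled chains identically and compare them by Coomassie. If the labeled ones lag, tagged chains without dye and unlabeled chains plus free dye should help locate the cause.

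My starting conditions are 3 µM substrate and 300 nM USP54 in PBS with 5 mM DTT at room temperature. I will sample from 1 to 60 minutes, shifting earlier if needed to catch low conversion. After running 4–12% Bis-Tris gels, I will scan for TAMRA and then stain.

Early fluorescent monoubiquitin with unlabeled diubiquitin means cleavage beside the proximal unit, as expected for USP54. Early fluorescent diubiquitin would mean distal cleavage. Diubiquitin should accumulate because it is cut more slowly. Finally, I will fit the fraction of trimer remaining to exp(−k_obs·t) and report an apparent rate.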